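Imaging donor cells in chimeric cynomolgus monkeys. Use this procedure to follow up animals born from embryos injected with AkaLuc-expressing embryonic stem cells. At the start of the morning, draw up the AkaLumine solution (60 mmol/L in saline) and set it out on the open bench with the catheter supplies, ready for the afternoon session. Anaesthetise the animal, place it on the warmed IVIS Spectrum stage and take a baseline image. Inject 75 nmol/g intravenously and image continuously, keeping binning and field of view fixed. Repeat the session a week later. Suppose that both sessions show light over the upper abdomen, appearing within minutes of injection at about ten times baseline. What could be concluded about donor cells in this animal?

The camera counts photons whatever their source, so I need to ask what an animal with no donor cells would show. The baseline cannot tell me, because it was taken without substrate. AkaLumine can give luciferase-independent light from the liver region, and this solution has spent hours in light at room temperature, where it may form oxidation products that add to that background. An intravenous dose would reach the liver quickly, giving upper abdominal light within minutes.

Could that be large enough? The baseline is close to camera noise, so ten times baseline is still very little light, and substrate background could plausibly supply all of it. The second session repeats the same handling and would reproduce the artefact. I also wonder about missed cells, since several centimetres of monkey tissue could hide a small, deep population.

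I can therefore conclude neither that donor cells are present nor that they are absent, and my likeliest reading is substrate background from the liver. I would repeat the imaging with freshly thawed, light-protected AkaLumine and image a non-chimeric monkey identically, ideally also testing the bench-aged solution in that control. Only signal clearly above the matched control would suggest donor cells, which I would confirm by tissue PCR or histology.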